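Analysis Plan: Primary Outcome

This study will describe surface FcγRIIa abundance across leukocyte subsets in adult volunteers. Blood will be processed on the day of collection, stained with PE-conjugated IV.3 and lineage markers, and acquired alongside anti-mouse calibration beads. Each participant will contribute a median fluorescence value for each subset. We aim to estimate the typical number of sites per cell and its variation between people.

Only tubes in which FcγRIIb was blocked before staining will contribute to the primary outcome. Saturating IV.3 also binds that receptor, so unblocked counts approximate IIa + f × IIb, with f the fraction bound. This inflates values in IIb-rich subsets, and background subtraction cannot correct it.

Washed cells, on ice with azide, will receive a validated Fc block. Every measurement tube will then receive unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes. IV.3, titrated to saturation on cells and beads, will follow without a wash for about 20 minutes.

For each run, we will regress log bead capacity on log fluorescence, convert cell signals, and subtract converted fluorescence-minus-one values. Results will be expressed as antibody-binding sites, which may understate receptors up to twofold.

Evidence from different laboratories is mixed, so analysts must check paired unblocked tubes. Blocking should leave B cells near background and monocytes essentially unchanged, and residual B cell staining will prompt a higher 2B6 dose. Staining will also be compared with and without Fc block.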